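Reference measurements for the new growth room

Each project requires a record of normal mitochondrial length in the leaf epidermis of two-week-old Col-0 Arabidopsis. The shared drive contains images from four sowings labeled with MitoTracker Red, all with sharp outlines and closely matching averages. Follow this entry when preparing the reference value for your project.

1. Sow a stable matrix-GFP line and image it unstained, because MitoTracker Red can exaggerate size and elongation.
2. Standardize lighting and stay in the epidermis, since both light and cell layer influence shape.
3. Average the per-plant median lengths, so that each plant counts equally.
4. Verify with an outer membrane reporter, as protein labels can also alter morphology.
5. Mark the archived values as possible overestimates, because matching sowings can share one error. Its size is poorly established, so compare stained and mock-treated GFP plants before reusing them.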